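Half-molar salt suits one family of antibodies used to stain plant cell walls. Wash other families in that buffer and their labelling can turn faint, probably because salt loosens their grip, so a plentiful wall sugar seems rare. Any concentrated ingredient, applied to every sample alike, can impose an effect that gets credited to the specimen.

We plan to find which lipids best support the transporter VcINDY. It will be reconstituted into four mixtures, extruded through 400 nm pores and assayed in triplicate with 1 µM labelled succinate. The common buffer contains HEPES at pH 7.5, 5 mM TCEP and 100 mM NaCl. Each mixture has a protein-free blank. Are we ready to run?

We too have an abundant ingredient that no comparison varies, so its weakest interactions could shape every reading. For the antibody, read VcINDY; for the salt, read TCEP. Uptake would sit near the blanks, and we would reject four possibly excellent membranes. The chemistry differs, though. Our sodium drives transport and should stay, while TCEP probably binds the protein through carboxylates like those of succinate.

We are not ready. TCEP is a tricarboxylate, and although it looks too large to fit, 5 mM eliminates VcINDY uptake. Leave it out, lower it to 0.5 mM or substitute 5 mM β-mercaptoethanol. Then, in a lipid mixture known to support transport, check any reductant you retain against none, at equal pH, sodium and potassium. Start the lipid survey once you know that the reductant does not lower the initial rate.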